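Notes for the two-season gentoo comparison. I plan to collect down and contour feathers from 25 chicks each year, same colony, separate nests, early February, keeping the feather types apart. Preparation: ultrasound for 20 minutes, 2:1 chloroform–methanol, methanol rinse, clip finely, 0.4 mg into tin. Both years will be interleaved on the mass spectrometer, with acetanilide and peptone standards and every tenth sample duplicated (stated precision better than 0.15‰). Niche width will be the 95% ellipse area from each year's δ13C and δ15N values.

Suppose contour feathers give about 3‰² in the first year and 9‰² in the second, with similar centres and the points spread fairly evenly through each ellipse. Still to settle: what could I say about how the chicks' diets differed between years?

I'll first turn the areas into spreads. A 95% ellipse covers about 19 times the product of the two standard deviations if they are uncorrelated, so these areas imply roughly 0.4‰ and 0.7‰ per axis. Analytical variance is at most about 0.02‰², against totals of 0.16 and 0.48, and interleaving shares it between years.

Could one badly prepared or mismeasured sample triple the area? Among 25 chicks, it would need to lie roughly 5 to 6‰ from an otherwise tight cluster. The points fill both ellipses evenly, so I can dismiss that. Sampling uncertainty puts the ratio at roughly 1.7 to 5, still above one.

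I also wonder whether the prey themselves changed isotopically. A uniform baseline shift would move the centre without widening the ellipse. Patchier prey could widen it, but feathers average weeks of meals, so parents would still need to differ consistently in what or where they caught.

I would say that chicks' diets were isotopically more varied between nests in the second year, during contour feather growth, with little sign of a change in average diet. Parents most likely differed more in prey mix or foraging area, and prey samples would help separate those two.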